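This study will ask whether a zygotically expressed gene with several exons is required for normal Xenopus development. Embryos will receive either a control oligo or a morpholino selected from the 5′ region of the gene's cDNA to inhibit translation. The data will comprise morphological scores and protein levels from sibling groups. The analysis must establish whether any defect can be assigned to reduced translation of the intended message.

The oligo is selected from cDNA, which does not show where introns interrupt the precursor. An entirely exonic target can still alter splicing, and protein measurements cannot separate that from inhibited translation. Assignment of mechanism will therefore depend on the following work.

1. The target will be located in genomic sequence. Positions spanning or adjoining junctions, or within internal exons, including untranslated ones, will be flagged. A divided target will not be presumed harmless, since about 12 contiguous matching bases can suffice for intron retention. Support for that figure is confined to narrow Xenopus laevis evidence, and it will not serve as a cut-off. Internal exon targets can cause skipping in human muscle cells and zebrafish, in the latter even at a start codon.

2. RT-PCR will be performed at the dose used for scoring. Primers across the neighbouring intron will test for a lengthened product, supplemented by an intronic primer for a long intron. Primers in the exons flanking a targeted internal exon will test for a shortened product.

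3. All RNA will be DNase-treated, with parallel reactions lacking reverse transcriptase. Sequence alone cannot distinguish retention from genomic DNA or ordinary precursor, so candidate products must be enriched over control-injected siblings. They will then be sequenced.

4. Correctly spliced RNA will be normalised to a reference transcript, because nonsense-mediated decay may leave little abnormal RNA to detect.

5. A non-overlapping morpholino will be used to confirm the defect, and splicing of close paralogues will be examined. Specificity controls apply whatever the PCR shows, as translation blockers can also mis-splice unrelated Xenopus genes.

An enriched abnormal product will classify the reagent as a splice blocker with a possible additional effect on translation. An isolated fall in normal product will be reported as unresolved among decay, amplification failure and lower expression. We will favour blocked translation only when protein falls, splicing is unchanged at the site and stage tested, and the specificity controls agree.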